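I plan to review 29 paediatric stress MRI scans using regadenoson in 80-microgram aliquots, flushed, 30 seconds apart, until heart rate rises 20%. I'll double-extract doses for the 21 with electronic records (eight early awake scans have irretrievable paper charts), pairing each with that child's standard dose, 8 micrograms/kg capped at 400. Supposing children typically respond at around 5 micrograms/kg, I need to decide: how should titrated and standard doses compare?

Tracing the dose from syringe to spreadsheet, I see little lost on the way in. Each aliquot is flushed, and redistribution over a minute or two is modest. The dose does get rounded up, though, because a child can only receive multiples of 80 micrograms. With a threshold of 5 micrograms/kg, a 30 kg child gets 160 against a standard 240, a 40 kg child gets 240 against 320, and a 60 kg child gets 320 against 400. The saving disappears at some small weights, such as 10 or 20 kg, and from about 65 kg, where the cap takes over. Across a mixed group, rounding reduces the saving without removing it.

Next the drug has to show itself in the heart rate. Could another aliquot go in before the previous one has acted? The peak can come later than 30 seconds, but the rise begins quickly and the target is only 20%. I would expect an occasional extra aliquot, whereas erasing the saving would take one in nearly every child.

Finally, the dose has to reach my dataset, and eight do not. Those early, awake patients could differ, so I ask how different they would need to be. If the 21 save about 70 micrograms each, the eight would each need to exceed their standard dose by roughly 180 micrograms to cancel that. This is implausible for a titration that stops at response. They may be older and save less, but even no saving in all eight would only shrink the average by about a quarter, and the within-child comparisons would remain valid.

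I expect titrated doses to be lower, typically around 6 micrograms/kg delivered, or roughly 20–30% below standard, which is about one aliquot. I would report the paired differences against weight, stating that they describe the 21 scans with records.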